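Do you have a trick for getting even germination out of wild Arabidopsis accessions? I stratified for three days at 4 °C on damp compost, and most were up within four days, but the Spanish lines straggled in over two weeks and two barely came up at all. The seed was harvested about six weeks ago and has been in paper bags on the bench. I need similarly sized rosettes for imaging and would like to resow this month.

Give them longer cold plus nitrate. Spanish accessions are often strongly dormant, and six weeks of after-ripening is short for them.

Put seed on filter paper wetted with 10 mM potassium nitrate, stratify for seven days at 4 °C in darkness, then move it into light at 16 to 20 °C, since warmth reinforces dormancy. Treat all lines alike, sow three to five times what you need, and prick out seedlings that germinated on the same day. That selection does the most for even rosettes.

For the two worst lines, run backups alongside so you don't lose the month:

- Use 100 µM GA4+7, or GA3 if that's what you have. Rinse and transfer as soon as roots emerge, because gibberellin can stretch seedlings. If you image these plants, include a similarly treated reference.
- Nick the coats of a few imbibed seeds with a fine needle. If neither this nor gibberellin works, suspect poor viability and find another lot.
- Try older seed if anyone has some, as it may already have lost its dormancy.

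Starting a second batch of the quick lines three days later gives you more chances to match the stragglers. Leave the spare seed dry at room temperature, and it should be easier in a few months.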